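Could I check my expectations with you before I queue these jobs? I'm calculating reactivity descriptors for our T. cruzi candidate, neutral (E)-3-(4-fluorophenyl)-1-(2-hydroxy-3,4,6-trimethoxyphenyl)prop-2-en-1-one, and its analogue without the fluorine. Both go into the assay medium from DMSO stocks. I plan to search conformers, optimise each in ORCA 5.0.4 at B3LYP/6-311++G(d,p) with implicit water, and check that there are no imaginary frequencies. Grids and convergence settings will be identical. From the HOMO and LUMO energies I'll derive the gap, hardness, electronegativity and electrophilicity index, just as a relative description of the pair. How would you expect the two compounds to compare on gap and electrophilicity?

Each molecule starts in DMSO, but dilution into medium replaces that environment with water almost immediately. Water is therefore the appropriate continuum. Both solvents are also polar enough that the continuum response is nearly saturated, so switching between them would probably move orbital energies by only hundredths of an electronvolt, largely in parallel for this pair.

During incubation, a 2′-hydroxychalcone can ionise or cyclise to a flavanone. However, the intramolecular hydrogen bond to the carbonyl favours the neutral phenol near physiological pH, and any cyclisation would affect interpretation of the assay without invalidating a comparison of the specified chalcones. The conformer search should retain that hydrogen bond and compare equivalent minima, since different methoxy orientations could rival the small fluorine effect.

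Para fluorine withdraws electrons inductively and donates them by resonance, and the two effects largely offset each other. The HOMO should lie mainly on the electron-rich oxygenated ring, away from the substitution, while the LUMO spreads over the enone and styryl ring. Neither should move much.

The two compounds should therefore be very similar, with gaps of roughly 3.5 to 4 eV that differ by less than about 0.1 eV. The fluorinated compound may be marginally more electrophilic, probably by a few percent at most, although a difference this small could change sign with conformation. The jobs can be queued as planned, and a near tie is the expected result.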